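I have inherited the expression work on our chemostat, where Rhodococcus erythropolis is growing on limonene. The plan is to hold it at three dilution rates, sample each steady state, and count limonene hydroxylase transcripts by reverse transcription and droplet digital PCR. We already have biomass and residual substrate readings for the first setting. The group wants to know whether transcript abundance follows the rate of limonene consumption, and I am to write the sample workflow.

Counting droplets won't rescue a bad extraction, and reactor cells still have their mycolic acid envelope. Our steel bead mill would probably leave me with mostly empty or degraded preparations, and returning to a lost steady state takes days.

I'll use a large excess of lysozyme, which nearly always yields intact RNA from this genus. Each drained pellet, about 10 mg wet, gets 100 µL at 40 mg/mL, with no detergent, for sixty minutes at 37 °C. I mustn't economize, since short, dilute treatments can fail. Next come the silica kit's lysis buffer and column. TRIzol stays in the cupboard, because it performs badly after this digestion.

Stray genomic DNA would produce positive droplets, so every sample needs DNase and a partner reaction without reverse transcriptase. I'll also look for crisp ribosomal bands before changing the pump speed.

My remaining worry is that transcripts could shift during that warm hour, which hasn't been measured. Differences between dilution rates may be modest, so I'll first compare against cells stabilized straight from the sampling port.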